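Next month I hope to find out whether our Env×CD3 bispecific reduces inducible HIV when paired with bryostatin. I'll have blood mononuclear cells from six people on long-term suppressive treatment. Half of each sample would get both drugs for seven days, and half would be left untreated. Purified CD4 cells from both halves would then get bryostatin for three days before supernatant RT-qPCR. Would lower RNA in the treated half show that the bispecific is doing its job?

Treated versus untreated is the customary comparison, but it lumps the bispecific's effect together with bryostatin's. Pretreatment with the PKC agonist indolactam is enough to lower re-stimulated RNA in something like half of donors. I lean toward loss or desensitization of inducible cells as the reason, and it wouldn't surprise me if bryostatin behaved similarly.

Split all six samples four ways, with replicates and continuous antiretrovirals: vehicle, bryostatin, bryostatin plus 400 pM irrelevant-target bispecific, and bryostatin plus 400 pM active bispecific. Keep your timing, and re-stimulate everything at the original bryostatin concentration.

Use the first two arms to sort donors by whether bryostatin depresses the readout, and show the active-versus-irrelevant comparison for both groups. Then check that each donor's irrelevant-bispecific wells are high and consistent enough to expose the decrease you predict. When they aren't, finding no difference settles nothing, so try larger cultures or extra wells. When they are, keep the result even from a depressed baseline, and write it up as what the bispecific adds against inducible RNA on this schedule, with no verdict on cell killing.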